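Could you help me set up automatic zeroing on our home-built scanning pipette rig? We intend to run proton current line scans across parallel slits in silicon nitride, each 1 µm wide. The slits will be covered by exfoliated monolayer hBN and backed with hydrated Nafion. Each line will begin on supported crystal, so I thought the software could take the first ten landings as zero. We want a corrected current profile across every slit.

Choose the zeroing positions from topography before you automate anything. Your slits are Nafion-backed openings just as round holes are, and some hBN wrinkles connected to such openings carry proton current over the nitride. If a line starts on one, the software will subtract too much from that entire profile. A single line also makes a conducting wrinkle look like an isolated spike, which is easily mistaken for a puncture.

1. Image the coated chip by AFM, taking in the slits on both sides of the one you will scan.
2. Trace the wrinkles and transfer their positions to your stage coordinates.
3. Record settled current at each landing, for instance the final 100 ms of a 500 ms dwell, and save it uncorrected.
4. Compare spikes on the support with your tracing. List those on wrinkles reaching any slit separately, without attributing a pathway. Examine the others for leakage or damage.
5. Have the software calculate zero only from landings on flat supported crystal, away from both wrinkles and slit edges.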